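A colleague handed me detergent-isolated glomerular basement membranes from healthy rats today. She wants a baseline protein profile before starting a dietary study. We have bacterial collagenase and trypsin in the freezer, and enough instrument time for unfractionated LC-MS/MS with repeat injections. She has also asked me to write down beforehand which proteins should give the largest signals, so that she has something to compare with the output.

The prediction needs the most thought. I could argue that collagenase will chop collagen IV into unsearchable pieces and leave it trailing the nidogens. But that only accounts for the helix. The NC1 domains survive, and if I keep them in the tube, trypsin should turn them into strong peptides. That explanation is unproven, but in human retinal vessels the sensible expectation is about 13–21% of matrix area, several times nidogen 1.

I will therefore predict collagen IV among the leaders, without promising first place. The percentage is thinly supported and may not carry over to rat kidney, so my first preparations will have to test it.

I will borrow the recipe meant for two eyes' worth of membranes and pilot the input. The washed material goes into 150 µL PBS plus 50 µL collagenase at 1,000 U/mL, for 24 hours at 37°C. I must not pour off that supernatant. I will reduce and alkylate the lot, then give it trypsin overnight. One enzyme alone will not dissolve it, and I want both a spin and a look under the microscope to show that the pair has worked.

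Next I will desalt it all, measure the peptide and make three 2 µg injections. A standard tryptic search will do. For each chain and family, I will divide peak area by total matrix area and multiply by 100, leaving out the highly variable cellular proteins.

Then I will look for prominent collagen IV with α1 near twice α2, and for broadly matched laminin α5, β2 and γ1, letting replicates define the tolerances. Glomeruli are rich in collagen IV α3, α4 and α5, so those belong in the total, though a missed α5 would not prove a strange trimer.

If collagen IV looks faint, I will go back to solubilization and the NC1 traces first. I will also tell her that these signal shares could understate the real collagen content.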